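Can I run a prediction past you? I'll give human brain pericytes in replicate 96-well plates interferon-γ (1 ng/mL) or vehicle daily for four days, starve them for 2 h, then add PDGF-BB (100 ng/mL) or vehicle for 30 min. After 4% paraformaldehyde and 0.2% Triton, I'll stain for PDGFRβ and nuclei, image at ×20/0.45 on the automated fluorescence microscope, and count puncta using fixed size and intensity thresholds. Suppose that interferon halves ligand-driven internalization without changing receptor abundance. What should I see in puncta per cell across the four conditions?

The first thing I notice is that Triton lets the antibody reach both surface and internal receptor, and a ×20/0.45 objective won't separate the two by depth in a flat pericyte. So could surface clusters be counted as endosomes and hide the effect? They would have to be about as bright and persistent as endosomes. After 30 min of a saturating PDGF-BB dose at 37 °C, though, endosomes have pooled receptor from many uptake events and should be conspicuous spots. Receptor left on the surface is mostly diffuse or in much smaller, dimmer clusters, which your thresholds should largely reject. I'm comfortable treating the ligand-induced puncta as a readout of internalization.

That gives low counts with vehicle alone, and similarly low counts with interferon alone, since receptor abundance is unchanged. PDGF-BB alone should produce a large increase, with many puncta towards the nucleus. Interferon followed by PDGF-BB should fall in between, with roughly half the increase above baseline. Purely for illustration, counts of 2, 2, 20 and 11 per cell would fit.

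I wouldn't insist on exactly half, because reduced uptake can make endosomes dimmer as well as fewer, and threshold counts aren't perfectly linear. Subtract each pretreatment's own baseline and test the interferon-by-PDGF interaction across independent experiments. You should see a clearly blunted PDGF response on an unchanged baseline.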